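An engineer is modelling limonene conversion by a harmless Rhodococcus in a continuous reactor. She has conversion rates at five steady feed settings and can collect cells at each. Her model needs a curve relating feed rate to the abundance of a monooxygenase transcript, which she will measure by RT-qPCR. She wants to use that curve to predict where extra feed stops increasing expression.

Each point reflects three factors:

Measured copies ∝ true copies × fraction recovered × fraction still amplifiable.

The curve therefore tracks expression when both fractions stay consistent. Steel beads recover RNA erratically from these waxy cells and usually damage it, probably by shearing, so both fractions vary. Enzymatic lysis avoids that force, but needs a large dose.

Accordingly, give each 10 mg pellet 100 µL of detergent-free lysozyme, 40 mg/mL, for an hour at 37 °C. Finish with kit lysis buffer and a silica column, which almost always yields intact RNA. Substituting TRIzol forfeits that reliability.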